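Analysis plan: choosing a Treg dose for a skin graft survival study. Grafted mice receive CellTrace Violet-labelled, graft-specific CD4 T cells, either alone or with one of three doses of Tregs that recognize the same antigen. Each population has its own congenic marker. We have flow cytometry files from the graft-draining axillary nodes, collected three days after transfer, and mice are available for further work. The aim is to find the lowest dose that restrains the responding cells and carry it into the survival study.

The natural first analysis is to rank doses by responder number and dye dilution in the day 3 node. That ranking could be backwards. Divided responders leave control nodes, while antigen-specific Tregs appear to hold them in place, so an effective dose can look stimulatory. We will choose the dose from a time course across organs.

1. A responder-only pilot will locate early division, arrival in the spleen and the fall in node counts. We will start with days 3, 4 and 5 and shift the window to cover these events.
2. On each consecutive day, we will harvest five mice per dose and five without Tregs, taking the draining nodes, spleen, a non-draining node and graft.
3. Counting beads will give absolute responder numbers at every site, with transferred Tregs gated out.
4. We will compare dye profiles by site and day. The expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the count in generation i. It cannot recover departed cells and will be omitted when undivided or divided cells are too scarce to fit. Profiles approaching nine divisions may understate suppression.
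5. Annexin V and viability staining will test for death. If the response is Th1, CXCR3 staining will help assess whether poor homing contributes to low graft counts.

We will select the lowest dose that, over the time course, gives less dye dilution and lower counts across sites with unchanged apoptosis. Extra divided cells in the node alongside fewer in the spleen and graft will be read as probable retention and will not disqualify a dose.

Retention is an inference from limited evidence in infection, and grafts may differ. We will therefore repeat the chosen dose and its control with the egress blocker FTY720, given daily from just before responders meet antigen. If divided responders are nearly absent from the spleen and a proliferation deficit persists, exit from the node is unlikely to explain it.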